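A neurophysiologist would reasonably assume that blocking chloride channels cannot increase a neuron's chloride. Yet the blocker NPPB can do so in culture, even while it reduces evoked chloride entry. It also makes the cell's interior less negative, probably pulling chloride through the remaining pathways. The general point is that a drug can hit its target while another action drives the total the opposite way.

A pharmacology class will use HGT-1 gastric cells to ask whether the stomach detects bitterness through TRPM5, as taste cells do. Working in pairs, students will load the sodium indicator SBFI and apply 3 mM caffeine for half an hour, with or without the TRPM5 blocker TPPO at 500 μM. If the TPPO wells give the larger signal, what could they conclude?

The students are judging one pathway from an ion's total level. Because that total combines everything a drug does, even the sign of the change can mislead.

| Role | Neurons | Gastric cells |
|---|---|---|
| Total measured | Chloride | Sodium |
| Blocker | NPPB | TPPO |
| Effect alone | Signal rises | Signal rises about as much as with caffeine |
| Unproven explanation | Depolarization | Action on other channels |

Expect the combination to give roughly twice the caffeine response. Students might decide that TRPM5 is uninvolved, or even restrains sodium entry, whereas silencing it removes most of caffeine's effect.

The larger signal therefore cannot exclude TRPM5. The two cases share a pattern but perhaps no mechanism, so checking voltage, as one would in neurons, would not settle this. Nor would changing drugs, since nicotine lowers resting sodium and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum. The primary test should be knockdown, verified by qPCR. Give silenced, mock and non-targeting cells both vehicle and caffeine, then calculate the fraction lost as 1 − response(knockdown)/response(control).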